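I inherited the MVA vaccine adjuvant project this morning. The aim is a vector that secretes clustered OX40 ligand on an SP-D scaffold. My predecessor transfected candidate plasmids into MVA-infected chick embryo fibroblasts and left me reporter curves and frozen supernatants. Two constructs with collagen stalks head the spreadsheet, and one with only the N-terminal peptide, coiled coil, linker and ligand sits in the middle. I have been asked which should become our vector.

What do these curves actually tell me? They describe protein made from plasmids, whereas our product will make it from the viral genome. In Copenhagen vaccinia, that change can leave collagen-containing SP-D fusions poorly expressed and put a collagen-free one well ahead, with no change of cassette or cells. For MVA this is plausible but untested, so I cannot name a winner yet.

Taking the top two feels cautious, but their stalks could sink them both. I will commission the first-ranked construct and the middling linker construct together. The latter still has the parts it needs to oligomerise.

Once I have sequenced, titred stocks, I will infect matched fibroblast cultures with the same multiplicity and collection time. My score will be how far each supernatant can be diluted before reaching a set, unsaturated reporter value. The frozen samples can share those plates, so any change in order will be visible. A reducing blot for the ligand should separate scarce protein from poorly functioning protein.

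I will recommend the recombinant that scores best across repeat infections and replicates like empty MVA.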